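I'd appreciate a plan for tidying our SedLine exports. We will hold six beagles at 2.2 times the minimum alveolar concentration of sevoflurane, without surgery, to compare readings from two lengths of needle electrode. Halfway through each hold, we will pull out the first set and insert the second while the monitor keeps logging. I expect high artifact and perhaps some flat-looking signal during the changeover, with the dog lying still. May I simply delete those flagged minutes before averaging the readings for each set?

The needles will be out of the scalp during the minutes you want to delete. That is a confirmed break in electrode contact, and excluding it is right at any anesthetic depth.

Deleting flagged data causes trouble when properly connected electrodes are recording heavily suppressed EEG. SedLine can call that artifact in a dog with quiet muscles, so the deepest periods get thrown away. During your changeover, however, there is no valid EEG to preserve, however flat the display looks.

1. Synchronize the procedure clock with the monitor before induction, so that your notes line up with the export.

2. Choose a settling interval to follow each insertion, and use the same one for both needle lengths in every dog.

3. Balance which length goes first across dogs, so that needle length is not tied to time under anesthesia.

4. Once the end-tidal concentration is steady and contact is good, collect the first measurement window.

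5. Note the moment anyone first touches the leads. The exclusion begins there.

6. Insert the second set at the same sites, secure the cables and confirm acceptable contact on every channel. The exclusion ends when the settling interval has elapsed.

7. Collect a second window of the same duration.

8. In a working copy of the export, mark every EEG-derived value from the changeover as missing, including the suppression ratio. Do this even for rows the monitor did not flag, and do not fill the gap with zeros or interpolated values.

9. Keep this deletion confined to the changeover. For the connected windows on either side, decide what is usable from the raw trace, suppression ratio and muscle activity.

10. Calculate each dog's mean for each needle length, and take the paired difference.

Delete the changeover minutes as you proposed, and report their duration as time lost to electrode replacement.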